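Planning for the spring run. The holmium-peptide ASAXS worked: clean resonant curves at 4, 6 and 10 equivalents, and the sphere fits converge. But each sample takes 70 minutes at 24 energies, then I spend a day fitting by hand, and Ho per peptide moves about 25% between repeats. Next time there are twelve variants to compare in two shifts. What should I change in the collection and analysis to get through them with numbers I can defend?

I'd cut to six energies and spend the savings on independent preparations. At about 18 minutes each, twelve variants in triplicate take 11 hours, leaving five for setup, buffers and a repeated reference across two eight-hour shifts. Use one loading, the lowest that reached your plateau, or 10 equivalents if none did.

First, refit your existing data with six energies spaced evenly in f′ below the Ho L3 edge (8.071 keV), and check that the answer holds. Also compare repeat scans with repeat preparations. If scans disagree, look for settling, beam damage or energy drift. If only preparations do, standardize pH, mixing and aging time. At 25% scatter, triplicates still leave a 14% standard error, too much to rank close variants.

Use one flow capillary with the sample oscillating, bracket it with matched buffers, randomize the variants, and repeat the first energy at the end.

Script the reduction and a global fit across energies before you go. Share the size parameters, fix the peptide's molecular volume and include water in the particles, because freely floating density and Ho content trade off. At these loadings, aggregates may also accumulate salt that survives background subtraction and gets counted as bound. If your ratios run well above the number of sites, add a peptide-free holmium salt phase and report Ho from the peptide phase alone. Scattering can't uniquely divide the two, so check how the ratio depends on your fit bounds. Report the uncertainty between preparations, and check washed pellets of three or four variants by ICP with a peptide assay.

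If time runs short, finish duplicates of everything before adding third repeats.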